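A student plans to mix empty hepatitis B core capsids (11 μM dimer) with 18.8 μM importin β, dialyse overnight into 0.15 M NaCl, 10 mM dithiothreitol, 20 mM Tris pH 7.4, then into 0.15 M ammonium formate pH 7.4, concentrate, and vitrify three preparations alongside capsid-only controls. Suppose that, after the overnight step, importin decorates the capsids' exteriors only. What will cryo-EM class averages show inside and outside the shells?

The mixture contains about 0.09 μM capsid, assuming 120 dimers per shell, and therefore roughly 200 importin β molecules per capsid. Importin binds the arginine-rich C-terminal tails of core protein, which reach the outside through pores in the shell. At about 97 kDa, folded importin is far too large to follow them back through. Any that appears inside would need a substantial opening of the shell.

The main question is whether the second dialysis could create such openings, giving filled particles that never existed in sodium chloride. Capsid stability depends on ionic conditions, and heavy importin binding could strain the lattice, so capsid-only controls would not fully exclude this. However, the exchange replaces one monovalent salt with another at the same concentration and pH, and neither ammonium nor formate is a denaturant at 0.15 M. Ammonium formate buffers poorly at pH 7.4, but modest drift should be tolerated. To change the overall result, the exchange would have to open many shells and let them trap importin, which is a large effect for so mild a change. A minority of damaged particles is more plausible, and these should classify separately.

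A second risk lies in interpretation. Class averages are projections, so importin on the top and bottom of a capsid appears within its outline. The internal tails also contribute some density. Both should give weak signals compared with a protein-packed lumen, and radial profiles from a three-dimensional reconstruction can distinguish them.

The averages should therefore show mostly intact, spiked shells about 34 nm across, with a diffuse outer halo that is absent from the controls. The halo will be blurred because importin is flexibly tethered and occupies sites irregularly. The interiors should remain essentially empty, resembling the controls apart from a faint haze projected from the external importin.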